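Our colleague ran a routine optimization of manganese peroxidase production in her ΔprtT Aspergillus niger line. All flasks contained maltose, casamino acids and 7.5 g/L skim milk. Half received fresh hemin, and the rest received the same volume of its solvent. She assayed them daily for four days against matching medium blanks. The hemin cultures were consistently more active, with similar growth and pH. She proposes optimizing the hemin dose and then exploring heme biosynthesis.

Her proposal is sound. A claim of heme limitation deserves doubt when it rests on hemoglobin, which delivers a large amount of protein along with the cofactor. Soy protein or skim milk can supply the same benefit without heme, even in a strain lacking prtT, and a control using only serum albumin can miss most of that effect.

In her experiment, both groups already had an effective dose of milk, and the treatment added no further protein. The difference therefore belongs to hemin. Her blanks account for background signal from the supplement, and her time course guards against a misleading harvest day. A gain from hemin on top of protein is just the evidence that justifies working on heme supply.

She should go ahead with a dose series of fresh hemin, holding milk and solvent constant, and adopt the smallest dose that reaches the plateau. Biosynthesis work can follow. Hemin has a mixed record across labs, so she should verify that the gain persists when she changes host or scale.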